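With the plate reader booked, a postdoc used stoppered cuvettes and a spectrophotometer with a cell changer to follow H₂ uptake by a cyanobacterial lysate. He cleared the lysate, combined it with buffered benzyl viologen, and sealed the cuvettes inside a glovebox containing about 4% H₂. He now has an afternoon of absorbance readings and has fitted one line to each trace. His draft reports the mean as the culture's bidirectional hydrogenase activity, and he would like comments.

The most useful change comes before the cuvettes are filled: desalt the lysate in the glovebox, then supply 2.5 mM reduced glutathione. Good stoppers exclude air, but untreated lysate can still stop accumulating reduced dye within roughly half an hour. The two treatments together can about double the peak rate and keep the reaction going for hours.

1. Flush a 5 mL desalting column with 25 mL of anoxic 50 mM phosphate, pH 6.8, with 10% glycerol. Apply 0.5 mL of cleared lysate and recover the protein in about 2.5 mL.
2. Assay the recovered protein and bring it to 0.5 mg/mL, including freshly dissolved reduced glutathione at 2.5 mM. Activity tends to fade after desalting alone.
3. Mix 0.1 mL with 1 mL of anoxic, H₂-equilibrated buffer at 30°C, for a final 1 mM benzyl viologen, and seal. Try a second cuvette with glutathione maintained at 2.5 mM to see whether stability improves.
4. Follow 545 nm for around 200 minutes, using less protein if readings leave the linear range. Calibrate in the same cuvettes using dye reduced with titanium(III) citrate.
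5. Replace the single fit, which blends lag, rise, and plateau, with fits to 0–30 minutes, the steepest half hour, and 120–150 minutes. Multiply each blank-corrected slope per minute by the volume in mL, then divide by (2 × absorbance per mM × mg protein) to obtain µmol H₂/min/mg.

Support for this treatment comes from microplate work on one species, so he should split a lysate into untreated, column-only, and column-plus-thiol cuvettes. That check needs repeating if he adopts pure H₂, Tris, or NADH or dithionite activation, where the benefit is untested. He should also verify that thiol alone and hydrogenase-free lysate each leave the dye colourless, and see whether the latter bleaches prereduced dye, since the instrument records only net reduction.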